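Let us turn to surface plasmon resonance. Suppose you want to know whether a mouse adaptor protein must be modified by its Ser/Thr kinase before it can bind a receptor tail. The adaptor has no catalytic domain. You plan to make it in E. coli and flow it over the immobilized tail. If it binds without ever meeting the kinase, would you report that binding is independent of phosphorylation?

You would be assuming something the sensorgram cannot tell you, namely that the adaptor has no phosphate on it. For the plant ubiquitin ligase SINA2, that assumption is false. It has no kinase domain, yet it emerges from E. coli with Ser/Thr phosphate that sustains much of its activity in vitro. We suspect the host's kinases, though you would need the same control whatever put the phosphate there.

Your adaptor may or may not behave that way, so divide the preparation. Keep some as purified. Give some lambda phosphatase for two hours at 30 °C, beside a mock incubation without enzyme. Remove the phosphatase, then give part of the stripped protein kinase and ATP, with kinase-dead enzyme as a control. Check each sample on phospho-Ser/Thr and tag blots, and inject matched concentrations.

If phospho-signal and binding both drop and are both rescued by active kinase, phosphorylation supports binding. And if either drops relative to the mock, make the stripped adaptor the reference for your affinity measurements.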